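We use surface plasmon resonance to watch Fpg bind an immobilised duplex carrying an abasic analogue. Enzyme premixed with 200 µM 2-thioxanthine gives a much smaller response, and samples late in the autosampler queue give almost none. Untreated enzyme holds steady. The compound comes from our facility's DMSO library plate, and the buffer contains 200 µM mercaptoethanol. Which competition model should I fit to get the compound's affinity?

The decline with queue time suggests accumulating damage, which no equilibrium affinity describes. DMSO-stored 2-thioxanthine can contain a zinc-finger-oxidising disulfide, while the thione itself should do nothing at 200 µM. Matching mercaptoethanol offers little assurance of protection.

Look for the disulfide in that well by LC-MS. Repeat your injections with freshly dissolved, DMSO-free compound, and with library compound plus 1 mM TCEP, added before enzyme. Off the chip, time zinc release from equivalent EDTA-free mixtures at 500 nm, using 5 µM Fpg and 100 µM PAR, a zinc dye. Check whether binding and zinc disappear together.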